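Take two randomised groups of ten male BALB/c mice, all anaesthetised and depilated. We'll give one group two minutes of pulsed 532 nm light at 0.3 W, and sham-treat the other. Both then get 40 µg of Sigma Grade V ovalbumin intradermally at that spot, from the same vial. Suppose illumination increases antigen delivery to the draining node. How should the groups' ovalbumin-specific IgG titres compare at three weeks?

Let's start with what turns extra antigen delivery into extra antibody. We need a response that isn't already saturated, and enough innate stimulation to prime helper T cells. Ovalbumin is a weak immunogen, and a single 40 µg dose without added adjuvant should leave plenty of room for improvement.

Grade V ovalbumin does commonly carry endotoxin, so our antigen probably brings some adjuvant with it. Could that create a false difference? Both groups receive the same dose from the same vial, so contamination alone cannot separate them. To hide a difference, it would have to drive both responses near their ceiling, which is unlikely after one injection. It could cooperate with illumination, so the size of the boost might not carry over to endotoxin-free antigen, but our comparison remains valid.

We should also consider the skin. Green light is strongly absorbed by melanin, and BALB/c mice are albino, so heating will differ from that in pigmented skin. Haemoglobin still absorbs at 532 nm, however, and we are already supposing that delivery increases. Lack of pigment therefore gives us no reason to reverse the prediction.

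We should expect higher ovalbumin-specific IgG titres in the illuminated group at three weeks, because more antigen in the node should recruit more B cells and T-cell help. A few-fold rise in geometric mean titre is a reasonable rough expectation, with some overlap between individual mice. The sham group should show a lower, probably detectable response.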